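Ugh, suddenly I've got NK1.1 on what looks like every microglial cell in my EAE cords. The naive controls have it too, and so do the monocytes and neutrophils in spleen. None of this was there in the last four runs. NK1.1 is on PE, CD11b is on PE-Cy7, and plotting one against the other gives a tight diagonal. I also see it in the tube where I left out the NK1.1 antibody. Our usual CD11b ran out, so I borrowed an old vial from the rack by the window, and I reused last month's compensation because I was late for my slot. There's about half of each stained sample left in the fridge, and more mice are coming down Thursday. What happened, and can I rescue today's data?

The borrowed PE-Cy7 has almost certainly degraded in the light. Damaged tandem emits in PE, so every CD11b+ cell looks NK1.1+, even without that antibody. Today's data are probably partly recoverable.

- Keep the vial and make a single-stain control on spare cells or beads, matching your samples' handling and cytometer settings. Excess PE signal confirms the cause.
- Recalculate compensation and apply it to today's files. The diagonal should flatten in your no-NK1.1 tube, though spreading may hide dim NK cells.
- If separation stays poor, stain the leftovers for NKp46 in a free channel, such as BV421, checking it works if they're fixed. Adding fresh CD11b won't remove the damaged dye.

For Thursday, get fresh CD11b, store it cold and dark, and run new compensation controls.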